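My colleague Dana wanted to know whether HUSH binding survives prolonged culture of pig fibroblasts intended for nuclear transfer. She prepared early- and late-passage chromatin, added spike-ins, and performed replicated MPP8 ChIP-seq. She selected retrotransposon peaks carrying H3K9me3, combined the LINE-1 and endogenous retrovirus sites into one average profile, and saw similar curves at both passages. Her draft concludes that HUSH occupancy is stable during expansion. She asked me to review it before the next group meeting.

The draft supports a stable average MPP8 signal, but it does not yet establish stable HUSH. MPP8 can bind without the complex, notably on LTR elements that carry TRIM28. A gain in that pool could offset departing HUSH, either on the same element or across the pooled families. Good replicates and spike-ins cannot assign the protein to a complex, and a list of validated targets would leave the same ambiguity.

The essential revision is to measure TASOR, the defining subunit, at both passages. I would ask Dana to proceed as follows.

1. Run TASOR and MPP8 ChIP-seq side by side on early and late cells. An endogenous tag is preferable. If tagging primary cells is impractical, validate the TASOR antibody against depleted pig cells first. Add TRIM28 ChIP-seq.

2. Replace the H3K9me3 filter with two early-passage categories, one bound by both subunits and one by MPP8 alone. The mark both misses real HUSH sites and admits others.

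3. Break the average into TRIM28-positive and TRIM28-negative sites, subdivided by repeat family and H3K9me3. Show LINE-1 and LTR results separately.

4. Work out log2(late/early) from normalized signal for each subunit and group. Base the conclusion on TASOR. A decline accompanied by higher MPP8 should be described as complex loss with greater HUSH-independent binding.

5. Examine sites that never had TASOR. Increased MPP8 there, coinciding with TRIM28, would implicate a process outside HUSH.

6. Assess subunit amounts and interaction by immunoblotting and co-immunoprecipitation, and measure LINE-1 expression to see whether silencing holds.

This divergence is documented in mouse embryonic stem cells and may not occur in pig fibroblasts, so her conclusion could survive. Where TRIM28 is absent and the subunits agree, she can continue using MPP8. At the meeting, she should present the curves as MPP8 binding and say that HUSH occupancy on TRIM28-bound elements is still undetermined.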